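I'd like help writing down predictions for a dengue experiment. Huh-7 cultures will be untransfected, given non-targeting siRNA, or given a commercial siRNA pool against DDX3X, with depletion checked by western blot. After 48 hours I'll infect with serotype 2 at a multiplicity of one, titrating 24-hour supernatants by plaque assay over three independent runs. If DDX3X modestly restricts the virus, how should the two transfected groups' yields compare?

The DDX3X siRNA group should yield more infectious virus than the non-targeting group. For a modest restriction, a rough expectation is 1.5 to 3 times as many plaque-forming units per ml, with the same direction in all three runs.

Depleting a restriction factor lets infected cells make more virus. By 48 hours the protein should be substantially reduced, and knockdown normally lasts through the following day. At a multiplicity of one, roughly two thirds of cells are nominally infected, and 24 hours covers about one round of dengue production, so the difference has little chance to compound through spread. Residual DDX3X will also limit its size.

An siRNA in the pool could silence a partly matching transcript. To overturn your prediction, though, that transcript would have to affect dengue yield, in the opposite direction, strongly enough to cancel the loss of DDX3X. Pooling lowers the dose of each sequence and tends to weaken its individual off-target effects, so this is no reason to predict a different outcome.

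The non-targeting group is the right baseline because it shares the transfection, and its titres should be close to those of untransfected cells. Compare log titres paired within each run, since absolute yields often vary between runs by as much as the effect you expect. You can write: "DDX3X depletion will modestly increase 24-hour serotype 2 titres relative to non-targeting siRNA."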